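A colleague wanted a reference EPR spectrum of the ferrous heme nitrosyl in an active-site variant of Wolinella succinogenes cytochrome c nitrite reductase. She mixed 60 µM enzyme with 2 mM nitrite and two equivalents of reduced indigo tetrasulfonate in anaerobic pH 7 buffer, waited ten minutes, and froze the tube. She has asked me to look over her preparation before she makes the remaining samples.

This tube is probably mostly unconverted. The nitrosyl leaks NO, and turnover exhausts the dye that would rebuild it. Variants can also need over an hour, apparently because slow proximal ligand loss pulls reduction forward.

She should reduce for 30 minutes, add 30 equivalents of the NO donor DEANO (1.8 mM, from anaerobic stock at pH 11 or above), and wait 60 minutes, capped, before freezing anaerobically. Excess NO reverses the dissociation and can double or triple occupancy. These conditions rest on few variants, so she should count spins against Cu-EDTA.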